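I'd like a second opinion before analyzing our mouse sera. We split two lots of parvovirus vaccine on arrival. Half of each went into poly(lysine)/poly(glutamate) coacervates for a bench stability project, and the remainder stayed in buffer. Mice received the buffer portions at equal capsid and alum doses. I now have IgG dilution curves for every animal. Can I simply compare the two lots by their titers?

Serum titers arise from what each animal actually receives. When that is virus released from polypeptide coacervates and mixed with alum, expect diminished IgG, possibly because lingering polymers conceal epitopes or compete for the adjuvant. Your mice received the portions kept in buffer, so that concern does not apply. Proceed with your ordinary comparison. Assign endpoints using one cutoff, log-transform them, and calculate the difference between lot means with a confidence interval. Back-transform to get the geometric mean titer ratio, and read it as a comparison of the lots themselves.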